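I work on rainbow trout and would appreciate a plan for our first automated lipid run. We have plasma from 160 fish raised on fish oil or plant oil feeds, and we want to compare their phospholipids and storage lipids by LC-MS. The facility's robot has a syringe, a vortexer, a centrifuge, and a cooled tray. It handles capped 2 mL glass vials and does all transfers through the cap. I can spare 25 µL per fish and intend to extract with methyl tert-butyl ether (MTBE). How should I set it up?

Start by ordering plain PTFE discs, with nothing behind them, for your extraction caps. The usual PTFE/silicone septum looks safer because it reseals, but its facing breaks under repeated piercing. Vortexing then carries MTBE into the silicone, releasing polysiloxanes that can suppress ionization and waste fragmentation scans. Expect plain discs to reduce those peaks a hundredfold or better. Red rubber backing is a much weaker remedy, and pre-slit septa probably leach as well.

1. Mount a conical side-port needle, point style 5. Blunt needles occasionally core the discs, and conical bottom-port needles can still clog.
2. Add labeled internal standards before extracting. Set the tray to about 4°C and keep the queue short, since pierced PTFE stays open.
3. Bring 25 µL of plasma to 800 µL in 50% methanol. Add 750 µL of MTBE, vortex, centrifuge, and collect about 520 µL of upper phase.
4. Add 600 µL of pure MTBE, vortex, centrifuge, and collect about 860 µL. Omitting this round loses phospholipids and lysophospholipids. Avoid premixed MTBE/methanol/water, which can separate in the reservoir.
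5. Adjust both withdrawals to the layers you actually see, leaving about 100 µL of organic phase at the end to stay clear of the interface.
6. Before using study samples, send blanks with each closure through the entire sequence and compare the peak series spaced 74.019 Da apart. An unpierced blank would look misleadingly clean.
7. Look for fragments and leaks, and weigh punctured vials before and after your longest wait to gauge evaporation.
8. Measure recovery, linearity, precision, and carryover in pooled trout plasma. Recovery of triglycerides and cholesterol esters may be only about half.

The evidence behind these choices is narrow, so rely on your own checks with your supplies. Do not assume pierced discs are fit for storage. Ordinary injection vials can keep their PTFE/silicone caps.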